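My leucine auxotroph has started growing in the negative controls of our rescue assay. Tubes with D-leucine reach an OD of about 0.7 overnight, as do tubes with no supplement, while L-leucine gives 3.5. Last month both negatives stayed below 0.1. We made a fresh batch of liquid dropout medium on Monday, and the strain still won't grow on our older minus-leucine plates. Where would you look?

I'd look first at Monday's medium, which probably contains a little leucine. Both negatives reach the same modest OD, as you'd expect if they share a limited supply, and the old plates suggest the strain is still auxotrophic. The D-leucine isn't responsible, since tubes without it grow equally well.

Check which jars were used. Look for the wrong dropout mix, some complete mix or yeast extract, a contaminated supplement stock, or a shared spatula. If yield is roughly proportional, a fifth of your usual leucine dose or less could do this. Remake the medium in clean glassware, preferably from unopened ingredients.

The next possibility is carryover, especially if the starter medium or inoculum size changed. Wash the cells twice in sterile water and start at an OD of about 0.01 to 0.02, so that a doubling or two on internal stores stays below 0.1. Less likely is a contaminating organism in the new bottle, which would also mean discarding it. Reversion fits poorly, because revertants should grow on the plates and continue to full density.

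One experiment should separate these. Put the same washed inoculum into Monday's medium and an old or borrowed batch, each with and without L-leucine. Add an unwashed inoculum in the trusted batch and an uninoculated tube of each medium, then read at 24 and 48 hours. Without added leucine, washed cells plateauing only in Monday's batch point to the medium, growth of only unwashed cells means carryover, and a cloudy blank means contamination. If washed cells keep growing in both, check them under the microscope and restart from the freezer stock.

Should the remake also support growth, swap ingredients one at a time, beginning with the dropout mix. Repeat the assays run since Monday, and keep 50 mL of each good batch to test the next against.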